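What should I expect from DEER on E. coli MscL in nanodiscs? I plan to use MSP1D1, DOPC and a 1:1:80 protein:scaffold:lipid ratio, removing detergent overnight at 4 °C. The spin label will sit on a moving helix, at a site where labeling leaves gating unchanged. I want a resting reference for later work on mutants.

Best answer: People often worry that the label will disturb the channel, but your site tolerates it.

You are relying on a small, enclosed membrane to behave like a relaxed bilayer. Some lipids act differently under confinement, possibly because too few molecules must cover a fixed area and so pull on the protein. That would spoil a resting reference, and long, high-melting DSPC does expand MscL in these discs despite its bulk thickness. But the effect depends on the lipid, and yours is DOPC, in which this channel stays closed in this scaffold, cold detergent removal included.

Expect the closed pentamer's two distances, between adjacent and nonadjacent subunits, with the second about 1.6 times the first. Assemble as planned and use that distribution as your reference.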